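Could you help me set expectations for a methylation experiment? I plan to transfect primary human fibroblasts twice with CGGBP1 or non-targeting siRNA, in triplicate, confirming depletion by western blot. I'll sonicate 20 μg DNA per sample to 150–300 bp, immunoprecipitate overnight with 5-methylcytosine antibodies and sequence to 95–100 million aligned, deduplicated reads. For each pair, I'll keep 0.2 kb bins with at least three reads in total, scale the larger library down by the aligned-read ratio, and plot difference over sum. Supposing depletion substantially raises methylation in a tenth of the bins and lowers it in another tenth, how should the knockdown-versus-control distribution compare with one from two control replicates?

I'll start with the counts, because they set the width of the control distribution. About 100 million reads over roughly 15 million bins gives six or seven reads per bin per sample, although immunoprecipitation will spread them unevenly. For an unchanged bin with 13 reads across the pair, sampling alone gives difference over sum a standard deviation of roughly 0.28. Sparse bins will also produce spikes at simple fractions and at ±1.

Could unequal depth create an apparent net change despite scaling? Scaling corrects the expected counts but not their discreteness, so I'd worry if one library were several times deeper. Here they differ by about 5% at most. That moves a tied bin only about 0.026 from zero and makes zero counts slightly more common in the smaller library. It could distort a simple tally of positive versus negative bins, but it is far too small to mimic substantial changes in both directions.

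I also wonder whether counting noise could hide the effect. A twofold change in captured DNA centres a bin at ±0.33, and a threefold change at ±0.5. With a fifth of bins affected, my illustrative standard deviation rises from 0.28 to roughly 0.31 or 0.35. Across millions of bins that should be visible, although the changed and unchanged populations will overlap heavily.

So I'd expect the knockdown-versus-control distribution to be broader than the control-versus-control one, with a lower central peak and more weight in both tails. It should stay centred near zero and roughly symmetric if gains and losses are comparable in size and coverage. I'd expect shoulders or heavier tails, clearest in well-covered bins, rather than three separate peaks. The mean may barely move, so the excess spread over the control pair is the result to look for.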